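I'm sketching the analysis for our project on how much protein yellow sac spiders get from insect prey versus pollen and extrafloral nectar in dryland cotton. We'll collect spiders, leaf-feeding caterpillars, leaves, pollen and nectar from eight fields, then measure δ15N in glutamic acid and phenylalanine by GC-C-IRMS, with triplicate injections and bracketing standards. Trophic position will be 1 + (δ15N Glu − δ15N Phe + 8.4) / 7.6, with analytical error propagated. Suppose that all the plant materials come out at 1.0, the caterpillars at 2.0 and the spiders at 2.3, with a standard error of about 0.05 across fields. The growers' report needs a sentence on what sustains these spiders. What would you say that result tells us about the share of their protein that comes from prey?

A spider living on plant protein should score 2 and one living on caterpillars should score 3, so 2.3 invites the reading that 30 percent of its protein comes from prey. What you would actually have measured, though, is a gap between glutamic acid and phenylalanine about 2.3 per mil greater in spiders than in caterpillars. Turning that into a diet assumes that spiders widen the gap in their food by 7.6 per mil.

Your plants at 1.0 support the 8.4 offset and rule out an odd pollen or nectar baseline. Your caterpillars at 2.0 support the 7.6 step for a caterpillar eating leaves and, with the bracketing standards, make a large instrument bias unlikely. Neither tests the step inside a spider, and the small standard error cannot reveal a bias shared by all eight fields.

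That step arises because glutamic acid becomes enriched as nitrogen is transferred and excreted, while phenylalanine changes little. An animal eating protein that closely matches its needs may build more of it directly into tissue and show less enrichment. Spiders eat such protein and excrete mainly guanine, so their step could well differ from a caterpillar's. Nectar sugar might shrink it further by sparing amino acids from being burned. With simple mixing, a step of 7.6 gives 30 percent prey, a step of 5 gives about 65 percent, and a step of 2.3 gives entirely prey. Heavy plant feeding and weak enrichment produce the same number.

I suspect weak enrichment explains at least part of it, since nectar holds little protein and getting 70 percent from plants would require an active hunter to eat a great deal of pollen. That is only an expectation, but I am sure that 2.3 alone does not fix the share.

I would withhold a percentage until you have reared spiderlings on prey of measured isotopic composition, with sugar water, through enough growth to replace their starting tissue, and measured their step directly. For now, I would tell growers: "These spiders hunt insects and may supplement their diet with nectar and pollen, but our measurements do not yet establish how much of their protein each food supplies."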